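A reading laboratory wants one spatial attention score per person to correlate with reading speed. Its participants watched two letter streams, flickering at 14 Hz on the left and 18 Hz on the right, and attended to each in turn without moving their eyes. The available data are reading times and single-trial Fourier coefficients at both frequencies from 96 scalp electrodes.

Write one stream's coefficient at electrode e as F(e) = S(e) + noise. Averaging trials suppresses randomly phased noise, so |mean(F)| estimates the driven amplitude. Call this U(e) when the stream is ignored and A(e) when attended.

Attention may both scale and reshape the map, so A(e) = gU(e) + R(e). Therefore:

D(e) = A(e) − U(e) = (g − 1)U(e) + R(e).

If R is zero, the difference follows the contralateral response. Otherwise it can peak ipsilaterally, even while the pooled map peaks contralaterally. Scores from the strongest electrodes could then be mostly noise. Since R is unknown beforehand, D must be tested everywhere.

Under the null hypothesis, condition labels are exchangeable, and swapping them negates a person's entire D map. Neighbouring electrodes share signal, which motivates clustering. Thus, threshold paired t-values at p < .05, sum same-signed neighbours, and compare absolute sums with the 95th percentile of the largest absolute sums from at least 1,000 random sign flips, correcting for both tags.

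Average within clusters defined without the person being scored, avoiding selection inflation. Correlate (A − U)/(A + U) with reading speed.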